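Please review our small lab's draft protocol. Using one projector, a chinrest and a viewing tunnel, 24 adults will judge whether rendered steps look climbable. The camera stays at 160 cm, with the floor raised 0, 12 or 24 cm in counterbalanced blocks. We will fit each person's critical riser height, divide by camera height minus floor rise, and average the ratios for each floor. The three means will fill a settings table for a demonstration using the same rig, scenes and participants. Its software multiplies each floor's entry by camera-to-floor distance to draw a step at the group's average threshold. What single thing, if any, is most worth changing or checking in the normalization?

Dividing by eye height normally serves to make thresholds transferable between observers or viewpoints. That requires eye height to track leg length and judgments to scale in proportion to it. Neither is assured in your rig. Everyone gets the same 160 cm camera regardless of stature, and people at a chinrest may only partly accept a raised virtual floor as the one beneath their feet.

Whether that matters depends on what happens to the ratios. Your denominators are 160, 148 and 136 cm, and within each floor condition the denominator is identical for all 24 people. The mean ratio is therefore exactly the mean critical riser height divided by that number. The demonstration multiplies that floor's entry by the same distance and recovers the mean height you measured. Because each floor has its own entry, this works even if participants ignore the floor rise entirely. Using their own eye heights as denominators would spoil that cancellation.

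The projector and tunnel could distort perceived size, and your sample could be unusually tall or short. However, the demonstration uses the same rig, scenes and people, so those influences are already included in the thresholds it should reproduce. Carryover between blocks could shift judgments, but counterbalancing spreads order effects across floors, and a different denominator would not remove them anyway. Interpreting the ratios as a general constant of climbing ability would need more evidence, but your settings table makes no such claim.

I see no risk from this normalization to the step heights you will display, so go ahead with it as drafted.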